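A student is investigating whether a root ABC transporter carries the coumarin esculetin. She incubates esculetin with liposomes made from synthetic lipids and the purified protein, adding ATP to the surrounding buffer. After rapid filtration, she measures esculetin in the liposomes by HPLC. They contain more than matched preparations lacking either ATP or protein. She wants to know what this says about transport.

Take the esculetin measurements at face value and subtract the control background.

**When would measuring esculetin alone mislead?** It can mislead in cells that rapidly glycosylate it, where an exporter may increase free esculetin while reducing the larger conjugated stock.

**Could that happen here?** No. Purified transporter and synthetic lipids supply neither conjugating enzymes nor sugar donors, so there are no glycosides to count.

**What can she conclude?** The result supports ATP-driven transport into the liposomes. External ATP reaches the protein's normally cytosolic face, so this corresponds to movement out of the cytosol.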